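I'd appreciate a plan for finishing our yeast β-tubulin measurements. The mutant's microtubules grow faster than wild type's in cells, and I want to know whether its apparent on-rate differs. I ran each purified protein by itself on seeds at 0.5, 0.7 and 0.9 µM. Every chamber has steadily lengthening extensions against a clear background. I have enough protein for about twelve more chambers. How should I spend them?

Spend them on two independent repeats of the same six conditions.

Fast growth in cells does raise the possibility that a mutant will nucleate or aggregate in solution at concentrations that suit wild type. When that prevents measurement, one searches lower concentrations and, failing that, mixes the mutant with wild type. Your pure mutant already elongates cleanly at all three concentrations, so neither measure is needed.

Prepare fresh reactions on separate days, keeping buffer, temperature and seeds the same for both proteins. Measure plus-end growth from kymographs and average it within each chamber. For each protein and day, fit v = kC − b, with v as growth rate and C as tubulin concentration. Compare the slopes, which reflect apparent on-rates, and compare the rates directly at each concentration. Base your uncertainty on variation between days.

These values describe the pure mutant. If they match wild type within a reasonably narrow uncertainty, accept that result, since a substitution can speed growth in cells without changing how purified tubulin elongates.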